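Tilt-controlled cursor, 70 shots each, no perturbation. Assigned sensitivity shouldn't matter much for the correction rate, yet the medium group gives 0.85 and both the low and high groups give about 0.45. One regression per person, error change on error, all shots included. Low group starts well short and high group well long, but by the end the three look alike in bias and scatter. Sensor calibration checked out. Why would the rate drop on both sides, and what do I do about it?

Most likely the groups correct similarly, and your regression is mixing learning the sensitivity with correcting shot-to-shot error. The low and high groups begin with large errors that shrink gradually, which dominate the fit and pull the rate down whichever side they start on. The medium group presumably starts near the target, so its rate mostly reflects settled performance.

- Refit on each person's steady state. Take the robust mean of the last ten signed errors, add earlier shots one at a time, and keep the window with the narrowest 95% confidence interval. Robustly regress error change on error there, with an intercept. If the groups converge, you have your explanation.

- This rule always returns a window, so distrust very short ones, and check that the errors are flat and near zero and that starting later gives a similar rate.

- Treat the rate as an index and compare it with shuffled errors, since pure noise gives 1. A literal fraction corrected needs a hierarchical state-space model with separate planning and execution noise. Fit it to the settled shots, or early learning will drive it too, and expect wide uncertainty.

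- Simulate one common rate with your observed offsets and scatter, then run your regression to see whether the same pattern appears.

Only if a gap survives these checks would I consider a real difference in correction.

Next time, you could add a separate block of small random cursor offsets, about the size of the shot scatter, and measure the response on the following shot. That gives every group comparable errors to correct, though it measures a different quantity from your unperturbed rate.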